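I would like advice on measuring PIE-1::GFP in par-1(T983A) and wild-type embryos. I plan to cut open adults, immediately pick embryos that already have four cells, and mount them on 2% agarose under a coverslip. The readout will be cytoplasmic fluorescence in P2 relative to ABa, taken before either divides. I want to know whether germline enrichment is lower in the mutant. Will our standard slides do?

Yes, they will. Mounting becomes a concern with this allele when you measure one-cell embryos, which can give variable gradients when pressed beneath a coverslip. Conceivably the load interferes while polarity is being set up, or the embryos suffer from leaving the mother so young. For that work you would compare early and late mounts with and without spacers, and try admitting only zygotes that had reached pronuclear migration.

Your embryos already have four cells at dissection. They completed zygote polarization, and two rounds of division, inside the uterus. Nothing you do on the slide can reach back into that period, so you need neither pronuclear staging nor that comparison.

Mount both strains in the usual way and image promptly, with the same temperature and exposure settings. Identify P2 and ABa in transmitted light, and keep to a consistent point in the four-cell stage. Draw cytoplasmic regions that exclude the nuclei, subtract background and calculate one ratio per embryo. Go ahead with your standard pads and compare those ratios between genotypes.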